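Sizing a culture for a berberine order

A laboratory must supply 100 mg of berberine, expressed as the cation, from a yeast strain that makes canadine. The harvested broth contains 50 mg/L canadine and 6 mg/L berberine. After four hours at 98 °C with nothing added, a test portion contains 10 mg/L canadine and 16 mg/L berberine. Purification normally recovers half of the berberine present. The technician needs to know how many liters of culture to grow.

Most people would divide the required 200 mg of crude berberine by 16 mg/L and grow 12.5 liters, reasoning that little canadine remains to react. However, canadine disappears at the first step of a four-electron oxidation. Much of it probably lingers as partly oxidized material that becomes berberine slowly. Heating for 36 hours can form about four times as much product as heating for four, so establish the final titer before choosing a volume.

1. Measure canadine (S0) and berberine (P0) in unheated broth.
2. Calibrate the berberine assay up to the theoretical maximum, which in mass units is 0.99 × S0 + P0, or about 56 mg/L here.
3. Hold replicate capped aliquots with equal air headspace at 98 °C. Measure canadine (S) and berberine (P) at 0, 4, 12, 24, 36 and 48 hours.
4. In molar units, calculate consumption as 1 − S/S0, net yield as (P − P0)/S0 and unaccounted material as S0 − S − (P − P0). The test portion gives 80% consumption but only about 20% yield, leaving about 60% as potential product.
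5. Check whether late berberine gains exceed canadine losses over the same interval, which indicates a reservoir of intermediates.
6. Stop when berberine no longer rises beyond replicate error between samples many hours apart. Only then count the deficit as loss.
7. Divide 200 mg by the plateau titer to obtain the culture volume.

Net yields vary from about a third to about 80% among laboratories and broths. Including the berberine already present, that would mean roughly 22 to 46 mg/L, or between four and nine liters. The reason for this spread is untested, and 36 hours is not a proven optimum. Use your own plateau, and repeat the time course if the full batch involves a different vessel, aeration, medium or temperature.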